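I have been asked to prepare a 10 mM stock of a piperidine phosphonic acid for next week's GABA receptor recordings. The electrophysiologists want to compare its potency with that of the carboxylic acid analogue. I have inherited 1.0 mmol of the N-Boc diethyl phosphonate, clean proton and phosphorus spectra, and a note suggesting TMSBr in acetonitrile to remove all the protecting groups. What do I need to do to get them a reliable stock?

A potency value comes from responses plotted against concentrations, and those concentrations assume that the solid I weigh is one compound. Here that depends on the deprotection. Cleaving the diester releases two equivalents of ethyl bromide into the flask where the amine is being unmasked. Any N-ethyl amine formed would dilute my compound and might have its own receptor activity.

Working at room temperature without base is no guarantee, since the dry mixture may not generate enough acid to keep the nitrogen protonated. Evaporation afterwards comes too late. I will therefore include 3-mercaptopropyl silica and triethylamine together. The base presumably helps the thiol capture ethyl bromide, whereas alone it could worsen alkylation. The evidence is narrow and the amounts are starting points, so I will begin with 0.10 mmol.

1. I need four equivalents of thiol. Grams of silica equal substrate mmol times equivalents divided by loading, so at 1.2 mmol/g I will weigh 0.33 g, dry.
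2. I will slurry it with the substrate and 0.40 mmol of triethylamine in dry acetonitrile under nitrogen.
3. I will add 0.80 mmol of TMSBr dropwise at 0 °C, then stir at room temperature.
4. I will follow quenched aliquots by LC-MS until both esters and Boc are gone, allowing up to two days and adding TMSBr if cleavage stalls.
5. I will filter, rinse with acetonitrile, evaporate and stir the residue in aqueous methanol for an hour. Washing the silica with aqueous methanol will recover retained product.
6. I will desalt by ion exchange, making the hydrochloride if solubility requires it.

Only then will I judge the NMR, because triethylammonium mimics an N-ethyl group. A species 28 mass units heavy could be N-ethyl amine, with methylene protons near 3.2 ppm, or monoester, near 3.9 ppm. If alkylation persists, I will use more thiol and less time before preparing the stock.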